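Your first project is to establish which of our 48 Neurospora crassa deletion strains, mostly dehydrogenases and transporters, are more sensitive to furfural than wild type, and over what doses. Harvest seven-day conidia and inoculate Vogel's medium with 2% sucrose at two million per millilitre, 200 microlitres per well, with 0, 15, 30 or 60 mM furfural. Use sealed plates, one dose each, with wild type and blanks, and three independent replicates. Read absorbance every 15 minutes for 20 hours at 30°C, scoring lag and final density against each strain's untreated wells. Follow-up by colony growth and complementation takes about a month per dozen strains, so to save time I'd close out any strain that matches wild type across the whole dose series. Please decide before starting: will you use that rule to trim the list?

The rule is safe only if a sensitive strain has a fair chance of looking different in these wells. Furfural is volatile, but sealing and using one dose per plate limit both loss and transfer between doses. Slow germination or poor growth unrelated to furfural is largely handled by each strain's untreated wells. Mycelial clumping makes absorbance noisy, although frequent readings and independent replicates should still reveal large delays. The top dose may stop everything, making a match there uninformative, but the lower doses offer some protection against that.

The harder issue is what the fungus experiences under the seal. Each well holds 400,000 conidia of an aerobic organism with little air. Assuming a typical headspace of 150 microlitres and an airtight seal, there is about 1.3 micromoles of oxygen, while fully respiring the 4 mg of sucrose would take about 140. Germination can begin aerobically, but the submerged germlings are likely to become short of oxygen as they grow. Final density could then reflect the air supply, allowing a sensitive strain to reach the same plateau as wild type.

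Lag should remain informative, but it mainly reports how spores cope with furfural while germinating. A dehydrogenase or transporter needed chiefly by established, respiring hyphae might contribute little at that point. Oxygen shortage could also favour reduction of furfural to its alcohol over oxidation to the acid, concealing the loss of an oxidative enzyme. These are risks inferred from the setup, but they bear directly on the gene classes being screened. Every dose and replicate shares them, so agreement across the series cannot exclude them.

The rule should therefore not be used to close strains out. Confidence in that decision is fairly high, although the number of missed strains could prove small. The screen should run as written to set priorities, and apparent matches should get a simple radial growth comparison with wild type, starting from growing mycelium on agar with and without partly inhibitory furfural, in containers with ample air. Slow complementation work can then be reserved for strains sensitive in either assay.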